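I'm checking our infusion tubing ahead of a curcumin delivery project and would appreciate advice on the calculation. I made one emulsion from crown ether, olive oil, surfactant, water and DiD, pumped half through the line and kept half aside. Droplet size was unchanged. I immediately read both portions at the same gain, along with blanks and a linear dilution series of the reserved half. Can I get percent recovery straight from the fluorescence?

A dye's brightness depends on what shares its droplet. Co-loaded curcumin, for instance, weakens DiD even though their spectra are well separated, while barely affecting DiR. That is why comparing loaded and empty formulations calls for matched brightness measurements first. Your ingredients include no drug, however, and both portions come from one preparation, so your usual calculation is right. Confirm that the pumped sample lies within your dilution series, then report recovery as 100 × (pumped − blank)/(reserved − blank). This measurement needs neither a different dye nor a second calibration.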